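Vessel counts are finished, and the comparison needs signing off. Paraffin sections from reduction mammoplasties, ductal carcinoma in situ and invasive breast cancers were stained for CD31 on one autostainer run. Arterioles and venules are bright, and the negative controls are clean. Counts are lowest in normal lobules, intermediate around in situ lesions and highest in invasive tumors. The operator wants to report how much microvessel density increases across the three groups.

Restain every specimen for CD36 and CD31 in separate channels on one section, and count validated vessels that carry either. Most normal lobular capillaries can be CD36-positive with undetectable CD31, whereas invasive tumor vessels usually show the reverse and in situ lesions have a mixture. This alone can produce a rising trend. Adding von Willebrand factor will not recover the missing capillaries, and switching to CD36 alone would undercount tumors. Carry out the recount as follows.

1. Titrate CD31 on lobular capillaries. Bright arterioles do not establish that the smallest vessels are detected. Set thresholds from sections without primary antibody, and include vimentin to help reject CD31-positive plasma cells.
2. Draw separate regions for intralobular, interlobular and tumor stroma, because CD36 staining is far denser within lobules than between them. Place fields anatomically, as CD31 hotspots may skip capillary beds.
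3. Mask adipocytes by their morphology, since they also express CD36.
4. Verify CD36-only structures on a few pilot slides. Look for a laminin sheath, a single row of red cells and a connection to a CD31-positive vessel. A CD36-only majority in normal lobules does not by itself mean the stain failed.
5. Score each profile once, treating CD36-positive pericytes as part of the vessel they surround.
6. Report (CD36-only + CD31-only + double-positive vessels) / area, together with the proportion in each class. This separates altered phenotype from altered vessel number.
7. Find m = CD36-only vessels / all vessels for each group. CD31 alone overstates the tumor-to-normal ratio by the factor (1 − m in tumor) / (1 − m in normal).
8. Repeat at several reasonable thresholds, because weak CD31 can fall on either side of the cutoff.

Evidence from different laboratories is mixed, so let your own missed fractions determine whether the original trend stands. If they are similar in all groups, the original ratios were little affected.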